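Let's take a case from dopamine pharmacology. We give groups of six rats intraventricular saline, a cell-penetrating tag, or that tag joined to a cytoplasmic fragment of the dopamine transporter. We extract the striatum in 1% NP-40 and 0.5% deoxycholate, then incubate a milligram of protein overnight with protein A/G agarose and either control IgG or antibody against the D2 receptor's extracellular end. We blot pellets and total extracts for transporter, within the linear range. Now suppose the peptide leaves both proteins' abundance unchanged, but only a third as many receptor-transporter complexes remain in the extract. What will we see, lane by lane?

The total extracts report all the solubilized transporter, whereas the D2 pellets report only the transporter that comes down attached to receptor. Separating the two proteins therefore moves transporter from pellet to supernatant without changing the total.

We might wonder whether the peptide could also weaken the band by hindering capture of the receptor. To do so it would have to obscure the antibody's site, but it mimics a cytoplasmic contact, and our antibody binds the extracellular end. We can expect equal receptor recovery across groups, and within the blot's linear range the transporter signal will follow the number of complexes.

We will thus see equally strong transporter bands in all three total-extract lanes, and little or nothing in the control IgG lanes. In the D2 pellets, saline and tag alone will give clear bands of similar strength, while the tagged fragment will give a band at the same position with about one third of their intensity.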